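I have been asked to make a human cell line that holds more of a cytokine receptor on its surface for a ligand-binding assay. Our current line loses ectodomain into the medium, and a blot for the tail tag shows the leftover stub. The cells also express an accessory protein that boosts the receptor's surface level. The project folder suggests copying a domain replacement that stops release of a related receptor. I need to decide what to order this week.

I could end up with less surface receptor by copying that replacement. Fly Robo3 is my warning: given the Frazzled domains that make Robo1 uncleavable, it still gets cut in cultured cells and stops detectably binding RPTP69d, its own surface-promoting partner. That is only one chimera, so I will have to test whether our receptor has the same problem.

My first order should be truncation standards. Running them beside the deglycosylated stub will bracket our cut. Then I can order a handful of short deletions and same-length replacements within that interval, preserving the native domains.

Each variant has three tests to pass against wild type at similar expression. First, stub/(stub + intact receptor) must clearly fall, along with soluble ectodomain. Second, it must still pull down both the accessory protein and the cytokine. Third, its surface-biotinylated signal divided by input must rise normally when I supply the accessory protein. I will run that comparison in cells with little of their own.

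Only a variant that passes all three goes into stable selection, and I will measure cleavage again in the finished line.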